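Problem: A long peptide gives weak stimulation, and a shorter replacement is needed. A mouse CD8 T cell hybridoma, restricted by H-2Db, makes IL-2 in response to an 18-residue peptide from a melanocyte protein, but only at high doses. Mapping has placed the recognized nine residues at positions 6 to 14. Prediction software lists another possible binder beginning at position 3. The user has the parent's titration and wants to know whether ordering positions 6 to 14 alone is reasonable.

Yes, order the exact nine-residue peptide.

Close trimming is a concern with MHC class II, whose groove is open at both ends. There, native residues as far as four positions before the core can add severalfold to potency, so the cautious default is to keep them even when they overlap another register. H-2Db, however, is a class I molecule. Its groove is closed at the ends and holds the peptide's own amino and carboxyl termini in conserved pockets. Extra residues usually hinder binding, and a long peptide generally has to be cleaved before it is presented well. That is the likely reason the parent needs high doses.

Proceed in the usual way.

1. Order positions 6 to 14 with the native sequence, a free amino terminus and a free carboxyl terminus. Do not cap the ends, because the groove binds those groups.
2. Confirm identity, purity and peptide content so that you can compare molar doses.
3. Titrate the short peptide and the parent together on the same presenting cells. Extend the dilutions well below the parent's active range, since the exact epitope may be far more potent.
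4. Include wells without peptide and wells with an unrelated peptide that binds H-2Db.
5. Measure IL-2 and fit response = baseline + (maximum − baseline) × dose / (EC50 + dose). If the parent never reaches a plateau, report that its EC50 could not be estimated reliably.
6. Repeat the experiment, and adopt the short peptide if it consistently matches or exceeds the parent.

The predicted binder at position 3 needs no separate treatment, because the new peptide no longer contains its full sequence. If the short peptide is unexpectedly weak, check its solubility and the mapping, then test versions that differ by one residue at either end. There is no reason to add a four-residue flank.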